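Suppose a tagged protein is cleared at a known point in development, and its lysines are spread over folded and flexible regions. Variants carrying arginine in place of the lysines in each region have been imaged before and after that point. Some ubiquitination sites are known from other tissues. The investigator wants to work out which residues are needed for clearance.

Test the reported sites singly and in a small set on the wild-type background, including sites in regions whose variants cleared normally. The reason follows from what an image records.

In a simple model, the remaining signal is S = A × exp[−(k + u)t]. Here A is starting abundance, k is the rate of programmed removal, u is the rate of all other loss, and t is elapsed time. Replacing the controlling lysine lowers k and raises S. Replacing its neighbors as well may lower A or raise u, pushing S back below detection. An empty cell is therefore compatible with either missing the site or hitting it and causing additional damage. Replication cannot separate these cases, because every line carries the same substitutions.

Fewer changes per folded domain give less opportunity for this cancellation. Measuring abundance against wild type before clearance checks A, and cells that normally keep the protein give a clue to u. Normal values still cannot exclude a route that acts only during clearance. How often cancellation occurs is unknown, but a persistent single from a cleared block demonstrates it.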